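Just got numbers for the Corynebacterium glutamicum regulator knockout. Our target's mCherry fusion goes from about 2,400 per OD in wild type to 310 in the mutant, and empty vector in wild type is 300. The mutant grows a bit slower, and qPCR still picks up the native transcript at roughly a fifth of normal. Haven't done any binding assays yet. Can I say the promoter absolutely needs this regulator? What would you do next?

Not yet. Your fusion falls to the empty-vector level, but the native transcript persists at about 20%, so I'd write that "reporter activity was reduced to the empty-vector level and native transcript about fivefold, indicating that expression depends strongly on the regulator under these conditions." Neither result shows that the effect is direct.

The likeliest explanations for the gap are basal activity that mCherry misses, or a second promoter or upstream readthrough absent from your cloned fragment. A fifth of your background-corrected signal would read about 720, which should be visible, so I favour transcription from outside the fragment, provided the qPCR is clean. Weaker basal activity could still hide in your 310, because an insert can lower the vector's background.

I'd work in this order:

1. Check the qPCR. Run no-RT controls and melt curves on three biological replicates, with two stable reference genes. Harvest at matched OD in exponential phase, since the mutant grows more slowly. Repeat the DNase treatment if no-RT signal comes within about five cycles of your samples.

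2. Complement the knockout, ideally with the regulator under its own promoter. Restoring reporter and transcript rules out polarity and secondary mutations. Include empty vector in the mutant, and a constitutive mCherry fusion to check for effects on copy number or fluorescence.

3. Find the source of the remaining RNA. RT-PCR from the upstream gene into your target is a quick test for readthrough, and 5′ RACE in both strains will map the starts. The same start in the mutant means basal activity, whereas a different one leaves room for your promoter being fully dependent. Before claiming that, compare your fusion in the knockout with the same fragment carrying an inactivating minus 10 point mutation. A reproducible drop means the promoter still fires without the regulator.

4. Test binding by EMSA with purified regulator and 200 to 300 bp of promoter, titrating roughly 10 nM to 1 µM protein against an unrelated DNA control. If it shifts, locate the site and mutate it in the reporter. If it doesn't, the protein may need an effector or phosphorylation, so try ChIP-qPCR before concluding that regulation is indirect.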